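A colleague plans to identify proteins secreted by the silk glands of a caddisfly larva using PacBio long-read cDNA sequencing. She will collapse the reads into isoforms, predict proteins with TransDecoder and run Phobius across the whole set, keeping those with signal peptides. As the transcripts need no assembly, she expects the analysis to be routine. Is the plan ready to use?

The start codons are still predicted, even though the transcripts are read in one piece. Long reads do not show where translation begins, and the final filter depends on the N-terminus that TransDecoder supplies.

Among ribbon worm toxin candidates, Phobius gives some predicted proteins an early transmembrane helix where a signal peptide is expected, probably because a start chosen too far upstream pushes the signal peptide inward. A single-pass filter removes them without notice. She should not count on a different animal or sequencer to protect her, and I would amend the plan as follows.

1. Run Phobius and retain the full output, including the helix positions. Keep the signal peptide positives.
2. Before discarding anything, set aside proteins with a helix near the N-terminus and no signal peptide. This is the essential change. Resemblance to a secreted family makes such a protein especially worth attention.
3. In each, locate the methionine closest to the helix and delete all residues before it. Record the isoform and its old and new starts.
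4. Run Phobius on the shortened proteins and note which now have a signal peptide.
5. Align a sample of those with curated homologs. Ask whether the homologs are secreted and whether they begin near the newly chosen methionine.

The alignments deserve real effort. She is working with an insect and with a whole predicted proteome, unselected by homology, so she needs evidence that the remedy suits her data. A new call on an edited sequence does not by itself show that the list has become more accurate.

If secreted homologs do begin near the new starts, she should build trimming and rerunning into the pipeline before the filter, and report the proteins that gain a signal peptide as putative silk gland secretions along with her first-pass positives.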